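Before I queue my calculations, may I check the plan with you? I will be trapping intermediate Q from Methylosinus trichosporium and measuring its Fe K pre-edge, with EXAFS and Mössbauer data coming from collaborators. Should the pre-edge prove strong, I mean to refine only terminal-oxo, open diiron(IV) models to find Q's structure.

Keep closed models in the queue. In calculations on this enzyme, an asymmetric closed core with terminal hydroxide produces a pre-edge as strong as those of open cores. Other data exclude that particular model, but intensity cannot, so intensity is no basis for dropping every closed core.

Run it beside symmetric closed and open structures in the protein, varying bridges and terminal protonation. Apply one calibration and allow at least 10% area error. Then select the structure that agrees best with your pre-edge and your collaborators' Fe–Fe distance and Mössbauer spectrum combined.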